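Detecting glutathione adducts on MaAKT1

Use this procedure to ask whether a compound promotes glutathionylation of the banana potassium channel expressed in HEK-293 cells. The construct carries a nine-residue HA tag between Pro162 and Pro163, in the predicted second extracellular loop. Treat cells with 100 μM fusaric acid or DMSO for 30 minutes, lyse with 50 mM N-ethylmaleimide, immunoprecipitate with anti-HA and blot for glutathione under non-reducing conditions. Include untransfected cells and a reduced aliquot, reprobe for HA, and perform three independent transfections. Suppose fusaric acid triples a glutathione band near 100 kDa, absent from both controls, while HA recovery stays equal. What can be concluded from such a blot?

The antibody reports glutathione attached to protein that was recovered with anti-HA and migrates near 100 kDa, about the size expected for an AKT1 subunit. Loss on reduction supports a mixed disulfide, and absence from untransfected cells argues against antibody fragments or proteins binding the beads. N-ethylmaleimide blocks free thiols at lysis, limiting adduct formation in the extract, while equal HA recovery excludes a simple increase in precipitated channel. If fusaric acid did nothing, the glutathione-to-HA ratio should stay near one.

One concern is that the loop insertion might disturb folding, trafficking or gating. Short tags in extracellular loops are often tolerated, although that is not guaranteed at this site. More importantly, the same construct is present in both treatments, and precipitation from a lysate needs neither surface expression nor conduction. To overturn the result, the tag would have to create a drug-dependent modification that the native protein lacks, for example by exposing buried cysteines through extensive misfolding. Nothing here suggests that, and HA adds no cysteine itself. The tag matters mainly for later claims about channel function.

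Another possibility is a glutathionylated partner precipitating with the channel. It would have to survive washing, migrate at the same position and carry enough adduct to dominate the signal. Provided the glutathione band overlays the HA band on reprobing, the channel itself is much the simpler assignment.

The blot therefore supports the conclusion that 100 μM fusaric acid for 30 minutes increases S-glutathionylation of HA-tagged MaAKT1 in HEK-293 cells, with about three times the signal per unit of recovered channel. It does not identify the cysteine or the fraction of channels modified, and the effect may well arise through cellular oxidative stress. Whether the modification alters current, or occurs in banana tissue, would need separate experiments.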